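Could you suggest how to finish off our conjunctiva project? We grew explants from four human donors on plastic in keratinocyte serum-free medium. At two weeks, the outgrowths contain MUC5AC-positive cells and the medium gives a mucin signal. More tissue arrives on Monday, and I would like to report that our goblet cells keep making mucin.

Both signals can outlast MUC5AC transcripts and nearly all full-size protein, possibly because old stores linger. On Monday, freeze RNA and protein from each donor's fresh epithelium, then harvest outgrowths without explants on days 7 and 14. Follow MUC5AC mRNA by RT-qPCR, blot for the smear around 500 kDa and above, and measure stored and secreted mucin by UEA-1 lectin assay per total cell protein, using equal collection intervals. Claim production only if all four hold up, checking against fresh cells for first-week losses. Stained cultures lacking transcript fail.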